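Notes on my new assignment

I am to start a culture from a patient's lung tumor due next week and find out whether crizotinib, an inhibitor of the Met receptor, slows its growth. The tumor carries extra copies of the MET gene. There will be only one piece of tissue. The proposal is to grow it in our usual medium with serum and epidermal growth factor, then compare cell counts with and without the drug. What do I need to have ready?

I need hepatocyte growth factor (HGF), the ligand for Met. It is tempting to assume that extra receptor makes ligand unnecessary, but one Met-amplified line from a recurrent mouse mammary tumor needs HGF to multiply, even with serum, epidermal growth factor and insulin. If this patient's cells are similar, our medium would stall them, and I could lose the culture or miss a drug effect. The picture differs from lab to lab, so I have to test these cells myself.

1. I will divide the tissue at first plating between medium alone and medium with 250 ng/mL HGF.

2. I will confirm that whatever grows out carries the amplification.

3. I will wash away any HGF, seed replicate wells and take a starting count.

4. I will give three days of solvent, 500 nM crizotinib, HGF plus solvent, or HGF plus crizotinib.

5. I will recount and calculate doublings as log2(final count/starting count). The two solvent groups will show the need for HGF. Drug against solvent at the same HGF level will show sensitivity.

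If growth is equal, I will leave HGF out. If it only helps, I will keep testing both ways. If it is essential, I will maintain and test the cells in it.

My benchmate, reading this, asks, "Can you really count on HGF to get them going? What if they just sit there?"

No, I can't count on it. It works in that mouse line, but how often other tumors need it is unsettled, and the dose is only a starting point. If neither solvent group grows, the counts cannot establish resistance. In that case I will work on viability, attachment and the base medium, and repeat the drug test once the controls are dividing.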